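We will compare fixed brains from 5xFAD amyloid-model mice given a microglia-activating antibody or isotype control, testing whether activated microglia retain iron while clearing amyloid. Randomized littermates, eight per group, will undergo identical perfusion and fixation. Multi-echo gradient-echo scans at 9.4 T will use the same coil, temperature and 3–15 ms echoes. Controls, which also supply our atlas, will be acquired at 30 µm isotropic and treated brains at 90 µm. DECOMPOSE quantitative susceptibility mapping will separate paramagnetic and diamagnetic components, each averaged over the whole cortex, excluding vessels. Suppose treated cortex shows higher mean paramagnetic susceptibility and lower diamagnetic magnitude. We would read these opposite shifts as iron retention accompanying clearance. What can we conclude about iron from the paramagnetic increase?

If microglia retain iron while clearing amyloid, you could well see more paramagnetic and less diamagnetic susceptibility. But could the same pattern appear with iron unchanged?

Randomization and identical preparation, coil, temperature and echoes deal with most systematic differences. Voxel size, however, tracks treatment exactly, and each treated voxel has 27 times the volume of a control voxel. DECOMPOSE infers its components from each voxel's signal evolution, using magnitude decay and phase-derived susceptibility. Both depend on resolution. Field variations around plaques and small vessels that are partly resolved at 30 µm become intravoxel dephasing at 90 µm, while noise, vessel exclusion and boundary mixing also change. Averaging over the cortex reduces random error but preserves any bias from this nonlinear fit.

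The opposite shifts might seem protective, since simple blurring should cancel neighboring sources and shrink both components. However, the two are estimated jointly. A positive shift in reconstructed susceptibility, or a change in how the fit divides the signal, can raise the paramagnetic component while lowering the diamagnetic magnitude. One artifact could thus produce both observations. Its direction and size in your data are unknown, and with no group scanned at both resolutions, nothing separates it from an antibody effect.

Even a real loss of diamagnetic amyloid could leak into the paramagnetic estimate if separation is imperfect. Also, iron merely passing from plaques into microglia would not increase total cortical iron.

As designed, the increase would therefore support no conclusion about iron. Since the brains are fixed, acquire the controls again at 90 µm with the treated protocol and identical processing, keeping the 30 µm scans for the atlas. Downsampling finished maps would not reproduce the fitting bias. If the increase persists, confirm it with iron staining alongside microglial and amyloid labels before calling it retention during clearance.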